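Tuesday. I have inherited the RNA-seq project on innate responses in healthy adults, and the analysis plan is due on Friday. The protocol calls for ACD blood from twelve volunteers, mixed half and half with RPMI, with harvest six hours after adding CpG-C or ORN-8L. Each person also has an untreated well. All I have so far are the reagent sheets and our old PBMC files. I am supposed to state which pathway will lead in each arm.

My instinct is to write "interferon" twice. But that comes from the receptors and from isolated mononuclear cells, and our wells will also hold plasma, citrate and granulocytes. I need expectations that fit the ligand chemistry, this matrix and this harvest time.

First, then, what are the ligands made of? Both are oligonucleotides. For these two in ACD blood at six hours, the better prediction is an IL-1/NF-κB program, with interferon genes barely moving or flat. I won't promise interferon even as a secondary finding. Plasma might change how oligonucleotides behave, but that is unproven.

Next, does the project actually need an interferon arm? If so, I'll request R837 or R848, since these small molecules can produce the signature in the same preparation. R848 will bring inflammation along. If it has to be TLR9, I'll use PBMCs unless we can first show the response in blood.

I want two controls regardless. R848 will tell me whether the blood can make interferon, and recombinant IFN-α will tell me whether it can answer it.

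My prediction rests on slender evidence, and other groups have had mixed results. Before we pay for sequencing, I'll split a few donations into blood and PBMCs and run several concentrations of each oligonucleotide. Any later change of anticoagulant, delivery reagent or incubation gets a fresh pilot.

For analysis I'll keep two lists: IL1B, IL1A, IL6, TNF, CCL3 and NFKBIA, and then IFIT1, ISG15, MX1 and RSAD2. Each gets its own score, the percentage of genes that at least double over the same person's untreated well.

If the oligonucleotides raise the second list only in PBMCs and both blood controls pass, I'll suspect the matrix before reordering anything. I can also stain for activated B cells in the CpG-C blood. Last, I'll test the stocks for endotoxin, and I won't call the inflammation TLR8- or TLR9-dependent, because this design cannot establish that.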